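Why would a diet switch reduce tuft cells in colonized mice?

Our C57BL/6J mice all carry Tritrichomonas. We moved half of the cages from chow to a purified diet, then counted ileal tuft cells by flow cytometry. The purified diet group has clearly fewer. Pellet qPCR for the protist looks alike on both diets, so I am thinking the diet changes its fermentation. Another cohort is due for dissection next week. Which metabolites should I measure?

Accepted answer: Find out how much protist is in the cecum before ordering metabolites. Matching pellets show similar shedding, which can conceal a smaller resident population. Cecal load is the quantity that tends to track the ileal tuft response.

Next week, save cecal contents, a stool sample and distal ileum from every animal, and include protist-free mice on each diet. Extract roughly 150 mg, with bead-beating, five minutes at 95°C, then more bead-beating. Run ribosomal DNA qPCR against amplicon standards descending from 10⁷ copies. Graph tuft frequency against cecal and stool copies separately, then regress it on log cecal copies, diet and sex.

One line through both diets, with the purified group at the low end, points to fewer protists. Separation at equal loads makes your fermentation idea worth pursuing, alongside direct dietary effects.

Don't substitute cecal succinate, which may remain elevated despite a blunted response, or ileal qPCR, which frequently drops out. This advice rests on limited co-infection evidence using transcripts, so your graphs will show whether it holds for diet and flow counts.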